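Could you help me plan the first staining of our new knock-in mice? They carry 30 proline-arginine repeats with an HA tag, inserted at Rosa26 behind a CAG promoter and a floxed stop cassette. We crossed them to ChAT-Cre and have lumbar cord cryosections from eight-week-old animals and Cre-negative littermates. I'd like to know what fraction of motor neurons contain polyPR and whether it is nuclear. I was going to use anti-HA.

Anti-HA is a sensible choice. With a polyPR knock-in, I always check the repeat length and promoter, because very long polyPR under endogenous control can go unseen by both anti-tag and anti-PR staining. Such mice need transcript measurements and an immunoassay on denatured tissue before anyone plans localization work. Your CAG cassette overexpresses just 30 repeats, a form that can be stained, so I would proceed normally.

1. Take evenly spaced sections through the same lumbar segments in every animal, and stain them in one batch for HA, ChAT and DAPI.

2. Image the ventral horns with constant settings, and use the Cre-negative littermates to set your HA threshold.

3. Outline ChAT-positive motor neurons with a visible nucleus while the HA channel is hidden, so brightness does not influence selection.

4. Divide the number above threshold by the number outlined, then measure background-corrected nuclear and cytoplasmic intensity in the positive cells.

5. Summarize both measurements per mouse.

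I would expect mainly nuclear signal, and you can add a nucleolar marker if you see distinct puncta.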